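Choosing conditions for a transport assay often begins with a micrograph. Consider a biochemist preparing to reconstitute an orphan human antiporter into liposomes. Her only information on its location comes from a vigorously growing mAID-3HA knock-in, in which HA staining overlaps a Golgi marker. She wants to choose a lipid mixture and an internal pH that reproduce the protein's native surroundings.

The recipe depends on an organelle assignment that is still unconfirmed. Degron fusions can accumulate in the Golgi on their way elsewhere, while a small delivered fraction supports growth. How often this happens is unknown. Before ordering lipids, she should make a matched knock-in with only 3HA and co-stain both lines for compartment markers, without auxin. If they differ, she should provisionally model the liposomes on the compartment marked by the small tag, confirming it with a second tag position. Otherwise, she risks assaying the antiporter at the wrong pH in the wrong lipids.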